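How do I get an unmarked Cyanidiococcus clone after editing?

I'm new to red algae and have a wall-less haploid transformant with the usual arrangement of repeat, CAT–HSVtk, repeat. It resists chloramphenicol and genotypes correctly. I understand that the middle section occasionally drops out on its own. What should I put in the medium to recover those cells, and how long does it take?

Most people would reach for ganciclovir, since it is the standard HSVtk substrate and does the job in Galdieria. Unfortunately, these drugs are not reliably interchangeable across genera. In Cyanidiococcus, it causes only mild inhibition, leaving you with a flask full of marked cells. The reason is unknown.

What you want is **5-fluoro-2′-deoxyuridine (5-FdU), at 10 µg/mL**. Read the label carefully, because 5-fluorouracil and 5-fluoroorotic acid are different compounds.

Add it to an acidic liquid medium such as MA and leave out chloramphenicol. Grow your transformant beside wild type, with drug-free controls for each. A week later, most treated transformant cells should have died, whereas wild type should survive. Resist throwing anything away, because recovery takes about three weeks from the start.

Pick clones from that recovery, genotype with both flanking and cassette primers, and make sure chloramphenicol inhibits them again. A broken HSVtk also permits survival.

The recipe comes from a single haploid background, so bracket the dose in twofold steps if your strain or medium differs.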